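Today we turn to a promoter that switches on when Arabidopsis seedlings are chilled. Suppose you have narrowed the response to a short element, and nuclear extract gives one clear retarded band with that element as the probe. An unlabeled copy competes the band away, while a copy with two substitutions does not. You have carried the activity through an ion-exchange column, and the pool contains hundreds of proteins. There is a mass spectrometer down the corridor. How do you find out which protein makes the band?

You might run wild-type and mutant DNA beads side by side. But both collect a crowd of nonspecific proteins, and the mutant catches some real factor. Subtract the lists and you may subtract your answer.

So let each half of your pool meet both DNAs, at equal loading, in gel-shift salt with poly(dI-dC). Tube A gets mutant beads for an hour in the cold, and then its supernatant goes onto fresh wild-type beads. Tube B gets wild-type beads, and then its supernatant goes onto fresh mutant beads.

What did that first hour buy you? It cleared sticky proteins from both tubes, and it left B with hardly any factor to leak into your control.

Experience with this trick is limited, so check it by gel shift. A's first supernatant must keep its activity, B's must lose most of it, and the factor must survive both rounds.

Now wash the second beads alike, elute with rising salt, and analyze A's active fraction beside B's counterpart. Background will remain, so rank by spectra and distinct peptides, and test your best candidates alone and in combination.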